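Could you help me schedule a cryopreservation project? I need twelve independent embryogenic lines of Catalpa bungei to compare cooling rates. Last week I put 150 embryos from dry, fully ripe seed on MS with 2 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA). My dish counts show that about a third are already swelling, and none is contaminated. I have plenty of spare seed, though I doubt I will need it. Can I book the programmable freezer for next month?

Hold the booking and plate your spare seed now. On mature embryos of this tree, your present medium will probably give brown callus that dies when subcultured, leaving nothing to freeze.

Switch to MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), kept dark at 25°C. Start the embryos whole, then separate cotyledons, hypocotyls and plumules, recording their parent seed. Tally callus by colour after 20 days. Half or more should be green and compact. Save those pieces, however unpromising they look, because your lines will come from them.

Give them a passage under 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Then put the yellow-green ones on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Embryogenic tissue depends on that change of salts.

Only around four percent of starting explants may finish, so twelve lines need about 300, plus a generous reserve. Allow several months, including multiplication. Support for these rates is narrow, so book once your own lines are making embryos.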